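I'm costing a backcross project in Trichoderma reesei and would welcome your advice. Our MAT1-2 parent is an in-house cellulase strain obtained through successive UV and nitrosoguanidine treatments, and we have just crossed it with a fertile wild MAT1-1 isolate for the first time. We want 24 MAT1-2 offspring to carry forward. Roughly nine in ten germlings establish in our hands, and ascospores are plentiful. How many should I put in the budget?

Type a pilot of 50–100 unselected viable offspring, and set the budget from their MAT1-2 fraction, p. Simply doubling 24 assumes equal survival of both types. Repeated mutagenesis can leave translocations and harmful mutations that deplete a linked mating type, however randomly you pick. With the hyperproducer RutC30, MAT1-2 can fall to about a quarter, but your pair may be skewed differently or not at all.

Put about 30 ascospores on each water-agar plate, leave them at 30°C for at least 48 hours, and collect all germlings from the plates you use. Score them against both fertile testers. Do not screen for cellulase first, because a type enriched among good producers can still be scarce overall.

Then take the smallest n meeting np − 1.645√(np(1−p)) ≥ 23.5 for about 95% assurance, repeat with the lower confidence limit of p, and divide by 0.9. If the budget is due before the pilot, assume a pessimistic 0.20, which means 159 cultures from 177 picks. Freeze spare ascospores, and check the final fraction and its binomial interval against your assumption.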